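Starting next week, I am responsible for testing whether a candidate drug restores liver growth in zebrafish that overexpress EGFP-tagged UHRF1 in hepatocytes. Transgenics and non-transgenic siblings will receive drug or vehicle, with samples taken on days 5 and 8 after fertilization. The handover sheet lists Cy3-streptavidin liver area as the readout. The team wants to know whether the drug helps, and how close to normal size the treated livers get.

What would a larger red area mean here? Streptavidin detects endogenous biotin, and UHRF1 livers stop staining by day 7, possibly because hepatocyte functions are lost. The organ is still there in green. A drug that restored staining could therefore pass for one that restored growth, while real growth without staining would be missed. Discarding dark larvae could empty my transgenic vehicle group.

I will therefore compare drug with vehicle among transgenics using EGFP throughout. Siblings have no EGFP, so judging closeness to normal requires showing that the two labels give matching areas.

1. I will fix overnight in 4% paraformaldehyde, move the larvae into methanol for a night at 4°C, and rehydrate. After 90 minutes in 3% BSA, they go into 1:500 Cy3-streptavidin overnight at 4°C.
2. I will avoid peroxide and test spare larvae for surviving fluorescence, adding anti-GFP staining if needed.
3. I will photograph left sides in both colors on both days. Bright siblings from the same run will help me distinguish biological loss of staining from a technical fault.
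4. Using day 5 transgenics, I will draw separate red and green outlines of each left lobe, avoiding yolk and gut. Each fish gives d = ln(EGFP area / Cy3 area). I need the confidence interval for exp(mean d) to lie close to one compared with a worthwhile rescue, and d to be steady across sizes.
5. If that holds, all transgenics get green outlines and all siblings get red ones, and my figure legends will say so.
6. If it fails, I will need sections or an independent liver reporter bred into both genotypes.

The support for swapping labels is narrow, and day 8 agreement is assumed. I will section a few older fish from each treatment to look for liver that has dedifferentiated or silenced EGFP. Projected left-lobe area and loss of staining will be separate outcomes.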